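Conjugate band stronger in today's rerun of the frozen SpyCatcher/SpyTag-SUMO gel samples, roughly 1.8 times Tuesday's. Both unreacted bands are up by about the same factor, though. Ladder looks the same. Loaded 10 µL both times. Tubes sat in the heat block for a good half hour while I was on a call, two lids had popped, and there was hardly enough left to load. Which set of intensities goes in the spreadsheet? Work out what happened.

Use Tuesday's intensities. Today's samples almost certainly lost water in the heat block, so each 10 µL held about 1.8 times as much protein. That fits the popped lids and low volume, and the unchanged ladder argues against a staining or imaging difference. Further coupling would have depleted the unreacted bands, whereas all three rose together.

As a check, calculate conjugate as a fraction of the total signal in each lane. It should agree between the two gels, provided today's bands aren't saturated. Record the rerun as concentrated by evaporation, and don't average its raw intensities with Tuesday's.

There's no need to repeat the experiment. Next time, heat for five minutes at 95 °C with lid locks and a timer, then cool and spin down before loading.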